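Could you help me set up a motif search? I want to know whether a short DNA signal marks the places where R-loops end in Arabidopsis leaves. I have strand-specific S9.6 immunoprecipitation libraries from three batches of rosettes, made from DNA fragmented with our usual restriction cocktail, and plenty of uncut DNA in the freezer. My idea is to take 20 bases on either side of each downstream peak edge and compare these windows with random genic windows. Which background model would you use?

Remap the edges before choosing a background. Most currently mark restriction cuts, so your search would probably rediscover your enzymes' recognition sites.

Digest the frozen DNA overnight at 37 °C with 5 U of mung bean nuclease in 100 µl. It removes the displaced strand and cuts the hybrid–duplex junction while largely sparing the hybrid. Do not substitute S1, which can shift boundaries and would put your windows over the wrong bases. The dose applies to TaKaRa enzyme, so titrate if your supplier or DNA load changes.

Extract with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate with S9.6 and make single-stranded DNA libraries. Center your windows on read-start pileups, since sonication contributes scattered ends.

Before searching, confirm that RNase H pretreatment erases the signal and that peaks keep their old loci and strands, with far fewer edges within 5 bp of restriction sites.

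Then use background windows matched for base composition. Allow some play in motif position, because edges average across cells and evidence for near-single-base accuracy is thin. A synthetic junction of known position will test your accuracy.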